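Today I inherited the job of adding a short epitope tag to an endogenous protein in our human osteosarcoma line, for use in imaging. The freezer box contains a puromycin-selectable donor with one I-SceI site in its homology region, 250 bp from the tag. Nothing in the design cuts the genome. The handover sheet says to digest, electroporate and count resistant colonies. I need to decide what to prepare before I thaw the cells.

That digest means the donor travels as linear DNA. In electroporated fibrosarcoma cells, this can reduce colonies per viable cell roughly threefold and hurt targeting too. I will prepare circular donor plus a nuclear-localized I-SceI expression plasmid, so that cutting happens after delivery. My line may behave differently, so I will pilot both forms with equal total DNA, dividing colonies by the product of cells plated and plating efficiency. Edits near the cut are often lost, so I will also move the site about 1 kb from the tag, within the homology.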